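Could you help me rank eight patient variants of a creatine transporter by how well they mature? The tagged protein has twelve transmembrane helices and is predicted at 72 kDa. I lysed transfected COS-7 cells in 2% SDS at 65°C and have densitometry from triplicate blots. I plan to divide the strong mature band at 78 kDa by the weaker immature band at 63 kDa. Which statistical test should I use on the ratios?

Hold off on the statistics, because your ratio may measure aggregation in the tube. With your lysis conditions, most of a multipass transporter can end up in a distinct aggregate band some 25% above the monomer. The band you call immature could be the glycosylated monomer, running fast because of how its helices bind SDS.

Start with wild type and divide the cells. Process one portion as before. From the other, isolate membranes and solubilize them overnight at 4°C in buffered saline, 1% dodecyl maltoside and protease inhibitors. Clear by ultracentrifugation, add reducing SDS sample buffer, and let it stand overnight without heat. Compare adjacent lanes.

If the old method builds up 78 kDa while depleting 63 kDa, your existing ratios cannot be read as maturation. If both lanes match, the upper band may be authentic. Check the variants too, as they need not aggregate equally.

Next, define mature and immature forms with Endo H and PNGase F on gentle extracts denatured at 37°C, including mock digests. Rank the variants using those verified bands in independent transfections.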